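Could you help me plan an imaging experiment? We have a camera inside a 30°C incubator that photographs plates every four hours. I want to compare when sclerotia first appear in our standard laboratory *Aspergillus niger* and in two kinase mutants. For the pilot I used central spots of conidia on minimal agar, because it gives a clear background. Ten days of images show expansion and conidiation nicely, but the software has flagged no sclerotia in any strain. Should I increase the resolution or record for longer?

Change the plates first. That parent forms essentially no sclerotia on ordinary agar, so your camera probably had nothing to detect.

Give the timing experiment its own medium: malt extract agar supplemented with Triton X-100 at 1% by volume, which can bring out sclerotia in abundance within a week. You must give up the clear background, as adding Triton to minimal or complete agar does not work. Replace the central spot with 100 µL of a suspension at 250 conidia/mL, spread over a 9 cm dish. Keep 30°C, give every plate identical light exposure, and include detergent-free partners.

Aim the camera at colony margins. On day 6, check the software against stereomicroscope counts of sclerotia per well-separated colony, then continue to day 14 to separate late mutants from nonproducers. Track colony size too, because detergent sensitivity could masquerade as slow development.

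Run all three strains together on one medium batch, about three separate times. Use the parent's recordings to learn the normal timing and scatter, and interpret blank mutant images only when the parent has responded.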